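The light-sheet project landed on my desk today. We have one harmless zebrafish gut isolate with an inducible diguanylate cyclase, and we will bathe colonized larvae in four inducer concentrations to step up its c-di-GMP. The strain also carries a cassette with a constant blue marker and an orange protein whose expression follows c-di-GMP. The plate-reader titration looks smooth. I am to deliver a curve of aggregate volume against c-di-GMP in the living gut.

There is only one genotype, but each inducer step raises orange protein production along with c-di-GMP. If the cassette disturbs aggregation in fish, my curve could bend downward at the top and look like a real optimum. Segmenting in blue would merely measure the disturbed aggregates, and the plate cannot rule this out.

Volumes and counts, including zeros, must therefore come from other larvae, colonized by the inducible strain with just constitutive GFP as its label. I'll put most fish there and match inoculum, inducer and timing.

At every concentration, highest first, I'll check whether cassette-bearing aggregates resemble that reference in volume, number and packing. Only concentrations that pass get an in-gut value, which is background-subtracted orange divided by background-subtracted blue. A failure calls for a plain mCherry version to identify the misbehaving construct. That concentration keeps its reference volume, but I'll flag its c-di-GMP as unreliable and offer plate and bath-water readings as indirect support.

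Nobody has established where such interference begins, so I cannot assume any dose is safe.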